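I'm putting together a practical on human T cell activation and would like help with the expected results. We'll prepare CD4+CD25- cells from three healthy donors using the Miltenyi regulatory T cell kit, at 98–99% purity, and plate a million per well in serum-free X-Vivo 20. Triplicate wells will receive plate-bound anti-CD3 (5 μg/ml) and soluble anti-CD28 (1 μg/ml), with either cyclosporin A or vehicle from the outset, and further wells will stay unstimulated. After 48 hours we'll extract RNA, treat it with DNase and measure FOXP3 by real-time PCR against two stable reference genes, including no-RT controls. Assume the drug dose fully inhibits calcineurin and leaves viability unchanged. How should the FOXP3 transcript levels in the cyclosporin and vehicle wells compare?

The idea that FOXP3 marks only regulatory T cells comes largely from mice, whose conventional cells make little of it without added TGF-β. Human CD4+CD25- cells differ, because activation transiently induces FOXP3. This depends substantially on calcineurin and NFAT, both directly and through IL-2 production and STAT5. Serum-free medium removes a source of TGF-β and may limit the rise, but transcript induction should still be measurable at 48 hours.

Could leftover regulatory cells account for the signal? Even 1–2% could contribute noticeably to the baseline, but they start equally in every well, and your unstimulated wells show roughly what they contribute. To mimic a severalfold induction through numbers alone, they would have to greatly outgrow the other cells, which is implausible when division is only getting started.

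Expect FOXP3 transcript levels to be clearly lower with cyclosporin than with vehicle. Vehicle wells should rise well above the unstimulated baseline, roughly severalfold or more depending on the donor, while cyclosporin wells should stay near or modestly above it, with transcript still detectable. Students should read this as calcineurin-dependent induction of FOXP3 during activation, which does not by itself show that the cells have become suppressive.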